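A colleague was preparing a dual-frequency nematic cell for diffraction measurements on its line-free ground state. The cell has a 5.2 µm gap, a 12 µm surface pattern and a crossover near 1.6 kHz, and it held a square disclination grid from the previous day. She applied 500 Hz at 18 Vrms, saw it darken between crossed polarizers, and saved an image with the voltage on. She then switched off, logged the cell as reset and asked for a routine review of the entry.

The entry does not yet establish a reset. Darkness under voltage shows that most of the director is upright, but the grid can still partly re-form during relaxation, even after 18 Vrms. Any surviving patches would contribute to her diffraction signal.

She should redo the preparation so that the lines are destabilized before the cell is aligned. That means ramping from 5 kHz down to 1 kHz at a steady 8 Vrms, taking tens of seconds. Around 1.6 kHz she should look for vigorous director fluctuations and line breakup, which her direct 500 Hz drive bypassed. Her cell is fairly thick, so it may need a somewhat higher amplitude or a slower ramp. She can then wait at 500 Hz until it is mostly vertical with no lines left, and turn the output off.

The log should contain images of the relaxed cell at zero field, including one without polarizers. Isolated domain boundaries can pass, while regions of repeating grid cannot. She should repeat the cycle several times before adopting the settings.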